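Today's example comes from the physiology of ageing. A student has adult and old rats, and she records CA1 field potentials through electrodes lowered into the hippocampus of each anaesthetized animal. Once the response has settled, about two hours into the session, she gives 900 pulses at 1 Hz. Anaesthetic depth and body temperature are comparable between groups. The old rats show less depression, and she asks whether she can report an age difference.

When would two hours worry us? It would in acute slices, where LTD takes hours after cutting to develop fully, and longer in old tissue. There we would wait five to seven hours and check that both ages had plateaued. But her electrodes are in a living animal. Nothing was sliced, so that wait has no basis here. She should express each rat's depression as a percentage of its baseline, compare the groups as usual, and report the difference with its confidence interval for this protocol under anaesthesia.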